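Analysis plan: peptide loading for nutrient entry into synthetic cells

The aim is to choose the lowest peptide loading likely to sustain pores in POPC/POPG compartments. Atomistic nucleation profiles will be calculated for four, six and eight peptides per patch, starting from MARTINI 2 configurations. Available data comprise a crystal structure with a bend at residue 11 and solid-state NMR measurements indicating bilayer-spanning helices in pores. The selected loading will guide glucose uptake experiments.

The primary analysis will treat the entire peptide as one helix during coarse-grained preparation, following the NMR evidence. Peptides will be unrestrained in the atomistic stage.

Importing the crystal bend as a turn would remove helical dihedral restraints and could lodge U-shaped peptides in the pore. These stabilize it less and may need microseconds to straighten. The resulting error, potentially tens of kJ/mol, could hide a metastable pore and lead us to specify too much peptide.

Each loading will have three independent preparations, alongside a peptide-free control. Atomistic windows will last about 50 ns, with the first 10 ns excluded from weighted histogram analysis. A stationary profile will not suffice for acceptance. We will also record spanning and U-shaped counts before and after backmapping, verify that tilts settle, and confirm flattening where lining begins. The lowest loading with a reproducible open-pore minimum will go forward.

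Support for the helical default is narrow, and findings elsewhere are mixed. We will test its influence with a separately reported hinged preparation at that loading.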